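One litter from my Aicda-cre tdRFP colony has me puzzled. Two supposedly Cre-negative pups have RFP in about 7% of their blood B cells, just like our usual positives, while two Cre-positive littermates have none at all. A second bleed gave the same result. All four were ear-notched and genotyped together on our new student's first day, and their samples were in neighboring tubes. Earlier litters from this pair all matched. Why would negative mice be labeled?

They are almost certainly Cre-positive mice with the wrong genotypes recorded. Two unexpected positives and two unexpected negatives from neighboring tubes strongly suggest swapped samples or misrecorded ear notches. The repeat bleed makes a flow mix-up unlikely, and 7% is just what your real positives show. Germline recombination of the reporter would label nearly all blood cells, including T cells.

Take fresh tissue from all four, checking each notch and sex against the records as you go. Don't reuse the original DNA, since that would reproduce a tube swap. Run the Aicda-cre and reporter PCRs with known positive, negative and water controls. I expect the two RFP-positive pups to carry Cre and the other two to lack it.

If an unlabeled pup still types as Cre-positive, check that it inherited the reporter. If a labeled pup still types as negative, try an independent Cre primer pair with an internal amplification control.

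Hold these four out of breeding and experiments until the records are corrected, and retype any others sampled that day, since the mix-up may extend further. It is worth doing the repeat with your student, agreeing on the notch scheme and opening one prelabeled tube at a time, because confusing the mouse's left with your own is an easy first-day mistake.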